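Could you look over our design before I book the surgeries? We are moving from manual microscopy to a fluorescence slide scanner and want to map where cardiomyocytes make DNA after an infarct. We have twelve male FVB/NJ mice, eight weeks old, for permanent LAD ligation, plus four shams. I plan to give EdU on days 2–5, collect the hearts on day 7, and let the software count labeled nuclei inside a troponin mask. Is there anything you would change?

That map would probably show almost no true cardiomyocyte response, and its apparent hot spots could be interstitial nuclei caught inside the mask. The first week is dominated by inflammatory and interstitial proliferation. Cardiomyocytes in these mice reach their maximum around days 12–15, and your schedule would catch roughly a tenth as much at best. A scanner cannot recover synthesis that had not yet happened.

The essential change is to give 200 µg EdU intraperitoneally once a day on days 12–15 and collect on day 17.

From each heart, scan five sections at 500 µm intervals from the ligature. Replace troponin with a Tnnt2 intronic RNAscope probe, ideally of 20 pairs, and run the EdU reaction afterward. The software can then identify a cardiomyocyte from signal in the nucleus itself.

Outline border, infarct and remote regions separately, keeping the islands of surviving muscle in the scar. Have the program report 100 × nuclei with both signals / all probe-positive nuclei, and inspect the hits by eye. Even with good timing, you should see only around 0.5% at the border and 2% in the infarct.

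Because k hits carry a relative error near 1/√k, aim for about 5,500 border and 1,300 infarct nuclei for 20% error. Each mouse is one replicate, however many tiles you scan.

Shams and remote regions should be nearly blank for cardiomyocyte labeling, while labeled interstitial cells show that the EdU arrived. If only interstitial cells light up near the infarct, revisit the schedule first. The dates are approximate and lightly supported, and you can test them with staggered four-day windows over three weeks, holding dose and harvest delay steady. Do so before changing strain, sex, age or injury, or adding a treatment.

Finally, call the result a map of DNA synthesis. To look for mitosis, add phospho-histone H3 and require condensed chromosomes, since scattered foci may mean only late G2.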